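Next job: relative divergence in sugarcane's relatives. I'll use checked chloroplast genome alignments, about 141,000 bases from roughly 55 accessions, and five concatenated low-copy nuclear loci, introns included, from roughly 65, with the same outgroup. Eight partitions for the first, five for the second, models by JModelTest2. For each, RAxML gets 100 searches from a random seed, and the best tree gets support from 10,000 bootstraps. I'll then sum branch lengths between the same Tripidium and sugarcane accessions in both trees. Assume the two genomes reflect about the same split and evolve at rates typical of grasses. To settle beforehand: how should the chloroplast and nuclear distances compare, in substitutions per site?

Over the same elapsed time, distance follows substitution rate. Grass nuclear DNA changes several times faster than chloroplast DNA at silent sites. Introns keep the nuclear loci fast, while conserved genes and inverted repeats hold down the plastome average. Could the different alignment lengths and accession sets distort the comparison? Branch lengths are already per site, so length mainly affects precision. Extra accessions mostly subdivide the path between the same two tips, and grasses this close have too few repeated substitutions for sampling to shift its total much. The chloroplast distance should be clearly smaller, with the nuclear distance several times larger, very roughly three- to tenfold.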